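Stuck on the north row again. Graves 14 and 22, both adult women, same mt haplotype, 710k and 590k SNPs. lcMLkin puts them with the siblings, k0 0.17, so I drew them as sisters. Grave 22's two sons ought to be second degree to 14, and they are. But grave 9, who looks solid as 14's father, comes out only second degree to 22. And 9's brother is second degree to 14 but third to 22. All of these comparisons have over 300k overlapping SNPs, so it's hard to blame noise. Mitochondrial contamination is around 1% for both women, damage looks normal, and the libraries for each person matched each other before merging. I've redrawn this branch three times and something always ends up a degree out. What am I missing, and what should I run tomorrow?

My best bet is that 14 is 22's mother. That makes 9 her grandfather, his brother her great-uncle, and her sons 14's grandsons, so every degree fits. Only k0 says sisters, and lcMLkin can put parent and child among the siblings despite good coverage, possibly through genotype error or mismatched allele frequencies.

Tomorrow I'd do the following:

1. Run KIN and plot mismatch in 10 Mb windows, using 9 and 14 as a control. Mother and daughter should stay near 75% of the unrelated baseline, while sisters switch between 50%, 75% and 100%.
2. Impute each woman separately and run ancIBD. Mother and daughter share along nearly the whole genome, sisters about three quarters. If this and the plot agree, trust them over k0.
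3. Rerun lcMLkin on transversions with better matched frequencies, checking whether 22 and her sons also show raised k0.
4. If it's still ambiguous, mark them as unresolved first degree and check nuclear contamination, which mitochondrial estimates can miss.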